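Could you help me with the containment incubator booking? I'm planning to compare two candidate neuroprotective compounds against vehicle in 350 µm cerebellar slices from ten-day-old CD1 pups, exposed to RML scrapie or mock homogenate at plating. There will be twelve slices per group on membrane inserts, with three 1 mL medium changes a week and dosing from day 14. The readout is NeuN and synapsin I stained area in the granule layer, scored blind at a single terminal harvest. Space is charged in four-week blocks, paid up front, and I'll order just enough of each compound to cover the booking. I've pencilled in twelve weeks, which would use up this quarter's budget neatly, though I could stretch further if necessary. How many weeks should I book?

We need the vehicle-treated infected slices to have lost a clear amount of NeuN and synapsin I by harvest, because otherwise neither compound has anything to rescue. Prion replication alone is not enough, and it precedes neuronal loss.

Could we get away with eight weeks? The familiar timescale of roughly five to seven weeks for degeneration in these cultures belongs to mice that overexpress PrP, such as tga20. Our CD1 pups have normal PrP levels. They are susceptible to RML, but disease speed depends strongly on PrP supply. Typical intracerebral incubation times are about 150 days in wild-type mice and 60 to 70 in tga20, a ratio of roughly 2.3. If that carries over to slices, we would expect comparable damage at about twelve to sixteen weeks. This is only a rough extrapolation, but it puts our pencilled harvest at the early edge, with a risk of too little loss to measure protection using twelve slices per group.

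How much would it cost us if that extrapolation were wrong? An unnecessary block costs some money, whereas a premature harvest wastes every block and all the compound. We have borrowed a ratio for terminal illness in animals and applied it to loss of staining in a dish, without knowing that it transfers. That argues for a generous margin, but it cannot tell us how large, or whether the slices would last.

Those are experimental findings, on limited evidence, and we could not have calculated them. Wild-type slices exposed to RML degenerate on roughly the live mouse's timetable, with neuronal and synaptic loss detectable from about day 140. Healthy preparations can be maintained to day 168. Even the top of our estimated range would therefore probably leave infected and mock slices looking alike.

Let's stretch the budget to twenty-four weeks and harvest on day 168. We need compound for twenty-two weeks at three changes a week, which is 66 mL of dosed medium per insert before overage. The onset may shift between laboratories, so we should stain spare infected and mock vehicle slices at week twenty to check that they are separating. We should also plate a backup batch, since a poor preparation can die partway through so long a run.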